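To learn how often synuclein deposits accompany cell death, researchers first have to find the deposits, usually with a phosphorylation stain. In mice whose synuclein is fluorescently tagged, some deposits prove unstained, for unknown reasons, and these are often in dying cells. The rule for inclusion thus removes the very harm being measured.

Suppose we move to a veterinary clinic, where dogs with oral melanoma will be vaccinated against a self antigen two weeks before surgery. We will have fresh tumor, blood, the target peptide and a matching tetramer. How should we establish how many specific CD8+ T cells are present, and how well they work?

We also need a rule for inclusion, and one that impaired cells fail will make the remainder look reassuring. The tetramer would be our phosphorylation stain. In recently vaccinated mice, it can miss tumor T cells that still make IFN-γ, probably through low receptor density or affinity. If dogs are similar, dividing producers by tetramer-positive cells would overstate function.

So don't make that count your denominator. Split tumor and blood between tetramer staining and IFN-γ staining after five hours with 1 µg/mL peptide. Report both, since neither is complete. A tetramer deficit only in tumor would support our suspicion. Then assess function separately, through tenfold peptide dilutions, cytokine per responding cell and degranulation.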